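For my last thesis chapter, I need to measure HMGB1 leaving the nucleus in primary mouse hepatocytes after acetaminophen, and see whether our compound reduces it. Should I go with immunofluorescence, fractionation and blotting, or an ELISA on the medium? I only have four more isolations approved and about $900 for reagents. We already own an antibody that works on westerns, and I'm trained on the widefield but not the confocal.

Go with immunofluorescence. It shows nuclear loss directly, needs few cells and works well on a widefield. Fractionation is unreliable in dying hepatocytes, and HMGB1 in the medium largely reflects necrosis.

Use one isolation to test your antibody and choose a time before cells rupture, trying 5 to 10 mM acetaminophen for 3, 6 and 12 hours. Use the other three for vehicle, compound, acetaminophen and both. Choose a far-red secondary because hepatocytes autofluoresce, and measure nuclear intensity, treating each mouse as one replicate. In every group, co-stain another small, soluble nuclear protein (histones stay put even in leaky nuclei). If it leaves too, the loss isn't specific to HMGB1.

Reserve about $450 in case you need an HMGB1 antibody validated for staining, and borrow the co-stain if possible. Measure LDH in fresh medium to see whether your compound simply prevents death, and freeze the rest for an ELISA if you later need to show release.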